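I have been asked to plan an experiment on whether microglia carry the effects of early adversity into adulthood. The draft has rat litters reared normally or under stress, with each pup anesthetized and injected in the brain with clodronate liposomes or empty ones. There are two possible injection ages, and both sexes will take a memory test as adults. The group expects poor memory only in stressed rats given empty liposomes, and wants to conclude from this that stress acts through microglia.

What will those impaired rats have been through? They get stress, anesthesia, a needle and particles that microglia engulf. Empty liposomes may themselves alter newborn microglia, so memory might fail only when stress meets this second challenge. Clodronate removes the cells that respond to both. I could get a perfect rescue of a deficit that stress alone would never have caused.

The essential change is to run four treatments under both rearing conditions: no injection, saline, empty liposomes and clodronate liposomes. Saline against no injection tests the procedure, and empty liposomes against saline tests the vehicle. Adding these controls only to normal litters would miss any interaction with stress.

Next, I will examine microglia about 24 hours after saline or empty liposomes at each age. I need the percentage of unbranched cells, since average branching can hide a change. A shift either way counts.

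For each treatment and sex, I will calculate the stressed mean minus the normally reared mean, then compare those differences using interaction contrasts with confidence intervals. Similar deficits in all three controls, shrinking with clodronate, would support a microglial role in stress alone. A deficit only with empty liposomes would point to the vehicle. One shared with saline but absent without injection would point to the procedure.

Across ages, I will match anesthesia where possible and check that the stress effect replicates between vehicle cohorts. I will also count microglia over time, since they can return in about a week, and see whether depletion impairs unstressed rats.

If we can afford only liposome groups and get the expected pattern, I will write that stress impaired memory in rats given empty liposomes and that depletion prevented this, adding that the deficit may require the liposomes or procedure. That possibility rests on thin evidence, and the added groups are how I would test it.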